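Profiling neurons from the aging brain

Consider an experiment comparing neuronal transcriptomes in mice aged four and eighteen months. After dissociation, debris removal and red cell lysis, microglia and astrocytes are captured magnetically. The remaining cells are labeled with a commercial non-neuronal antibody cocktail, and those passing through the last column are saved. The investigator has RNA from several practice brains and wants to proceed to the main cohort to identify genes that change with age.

Measure cell markers in the practice RNA before committing the cohort. Use RT-qPCR to compare endothelial Cldn5 and Pecam1, and oligodendrocyte Olig2, with neuronal Map2 and Tubb3. Screen for pericytes and other glia as well. Although the cocktail can achieve at least 90% purity, any inadequately labeled cell joins the neurons. An age difference in carryover then resembles a difference in expression.

Where endothelium persists, supplement the 20 µL of anti-biotin beads with 10 µL of CD31 MicroBeads per brain, incubate for 12 minutes at 2–8°C, and separate in one pass. Where oligodendrocytes persist, a preceding anti-O4 depletion is worth trying. Evidence for these adjustments is thin and laboratories disagree, so compare markers in treated and untreated halves of one suspension.

Recovery must also be measured locally, since it ranges from roughly twenty-five thousand cells to half a million or more, depending on the protocol. Standard libraries require around 100 ng of RNA. If either age group provides less, both should receive the same low-input preparation.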